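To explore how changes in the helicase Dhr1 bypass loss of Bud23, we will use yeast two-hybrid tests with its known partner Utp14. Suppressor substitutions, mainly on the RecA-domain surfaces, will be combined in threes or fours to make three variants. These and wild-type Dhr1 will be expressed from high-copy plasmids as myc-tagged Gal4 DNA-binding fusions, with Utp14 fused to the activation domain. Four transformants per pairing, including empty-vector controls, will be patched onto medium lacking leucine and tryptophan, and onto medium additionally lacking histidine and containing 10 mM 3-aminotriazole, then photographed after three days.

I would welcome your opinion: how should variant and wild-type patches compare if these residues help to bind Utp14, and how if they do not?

Binding between Dhr1 and Utp14 brings the two parts of Gal4 together and switches on HIS3. Medium lacking leucine and tryptophan selects only for the plasmids. On medium also lacking histidine, 3-aminotriazole inhibits the His3 enzyme and suppresses leaky growth, so patch density gives a rough measure of interaction.

A variant could also grow poorly if its fusion protein were scarce, so it is worth asking whether these substitutions are likely to destabilise Dhr1. They lie mainly on the surface, where changes seldom disrupt a fold. They were also recovered as suppressors in an essential protein, which suggests that each is compatible with folded, working Dhr1. Combining three or four could cost some stability, but a loss severe enough to exhaust a bait expressed from a high-copy plasmid is unlikely. The myc tag allows routine confirmation, and I would expect the patches to reflect binding.

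All pairings should grow similarly on the medium lacking only leucine and tryptophan. On the reporter medium, wild-type Dhr1 with Utp14 should give clear growth by three days, while the empty-vector pairings should show little or none.

If the residues help to bind Utp14 and the substitutions disrupt those contacts, the variant patches should be consistently thinner than wild type across the four transformants, falling to empty-vector levels if binding is largely lost. The three variants may differ, depending on how many important contacts each alters. Such a result would implicate each set of substitutions without identifying the individual residue responsible.

If the residues do not contribute, variant and wild-type patches should grow about equally on both media. That would argue against a substantial role in Utp14 binding and favour another route to bypassing Bud23, such as altered RNA binding or ATPase activity.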